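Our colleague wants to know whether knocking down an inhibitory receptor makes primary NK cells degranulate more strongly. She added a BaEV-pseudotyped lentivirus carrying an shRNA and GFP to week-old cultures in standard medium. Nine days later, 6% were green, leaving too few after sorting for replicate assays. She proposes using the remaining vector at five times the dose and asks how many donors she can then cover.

Thicken the transduction medium with methylcellulose to a final 3 centipoise before budgeting donors. Verify the viscosity at 37°C, expose cells to vector for 24 hours, then wash. Expect roughly five to eight times as many green cells without evident toxicity, whereas extra vector brings diminishing returns. Going thicker loses benefit, and commercial enhancers achieve less alone and add nothing in combination. BaEV suits this approach because NK cells carry its receptors. The evidence is limited, so she should compare thickened and ordinary wells on day nine, then calculate donor numbers from viable GFP-positive yield.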